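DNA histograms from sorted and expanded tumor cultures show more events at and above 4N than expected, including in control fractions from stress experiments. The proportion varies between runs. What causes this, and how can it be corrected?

The likeliest cause is doublets and clumps, since two G1 cells read as 4N and aggregation varies between preparations. Check in this order:

1. Plot DNA pulse width against area and gate singlets. If the excess disappears, dissociate more thoroughly, add cold 70% ethanol dropwise while vortexing, filter through 40 µm mesh and acquire slowly.
2. If it persists, look for real tetraploid or binucleate cells by microscopy. A singlet 8N peak suggests cycling tetraploids. Confirm with chromosome counts, then return to early passages or re-sort. In some lines, diploids sorted after severe hypoxia may drift toward tetraploidy during expansion, so recheck them at the passage of use against never-exposed, passage-matched diploids.
3. If only 4N is raised, suspect varying G2/M fractions, and standardize harvest density and recovery time.

Stain equal cell numbers with 50 µg/mL PI and 100 µg/mL RNase A, and include untreated, unsorted parental cells in every run to anchor 2N.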